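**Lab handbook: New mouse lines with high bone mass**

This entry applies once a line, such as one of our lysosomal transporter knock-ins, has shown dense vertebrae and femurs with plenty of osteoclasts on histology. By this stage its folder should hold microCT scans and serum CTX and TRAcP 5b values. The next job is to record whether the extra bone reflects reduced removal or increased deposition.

1. **Assay resorption directly for every line.** Serum CTX can exceed twice normal despite almost inactive osteoclasts. CTX/TRAcP 5b is no substitute, because the mutation may impair TRAP secretion too.
2. **Use spleens for both genotypes if bone fills the marrow.** Matching sources keeps the comparison fair. Harvest about six mice each before three weeks, since severe mutants die early.
3. **Seed one million splenocytes per well in mineral-coated 24-well plates.** Induce osteoclasts with 25 ng/ml M-CSF and 50 ng/ml RANKL for seven days, feeding every other day.
4. **Add longer bone-slice cultures and measure medium CTX.** Coatings miss faulty collagen digestion.
5. **Strip with 10% bleach and measure resorbed area.** Divide by multinucleated TRAP-positive counts from parallel wells, mouse by mouse, to separate function from differentiation.
6. **Compare the mutant/wild-type confidence interval with a margin preset from wild-type variability.** Record a defect if it lies below, and intrinsic function if it lies above on bone. Add animals if it overlaps.
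7. **Demonstrate increased formation before claiming it, for example with calcein.** Cells that work in culture may still fail in the animal.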